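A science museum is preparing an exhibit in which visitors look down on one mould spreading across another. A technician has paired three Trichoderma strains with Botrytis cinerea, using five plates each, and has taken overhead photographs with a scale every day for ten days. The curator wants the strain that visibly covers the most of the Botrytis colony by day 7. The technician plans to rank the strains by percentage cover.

Rank the strains from the day 7 photographs, as planned.

**1. When would such a ranking mislead?**

It can mislead when coverage stands in for how heavily a colony is colonized. Trichoderma can advance along the agar under its host or grow more thickly over the same area. Comparing amounts then calls for harvesting the whole host colony and counting Trichoderma DNA copies by absolute qPCR.

**2. Which fact makes photographs sufficient here?**

The curator has asked for visible cover. The camera sees the same surface that visitors will see, so it records the property of interest directly. Buried hyphae would add to a DNA count while adding nothing to the exhibit.

**3. How should the technician make the comparison?**

On each image, she should trace the Botrytis outline and the overgrown area within it, then calculate 100 × overgrown area/colony area. She should compare strain means and their uncertainty, treating each plate as one replicate, and report the result as surface coverage at day 7.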